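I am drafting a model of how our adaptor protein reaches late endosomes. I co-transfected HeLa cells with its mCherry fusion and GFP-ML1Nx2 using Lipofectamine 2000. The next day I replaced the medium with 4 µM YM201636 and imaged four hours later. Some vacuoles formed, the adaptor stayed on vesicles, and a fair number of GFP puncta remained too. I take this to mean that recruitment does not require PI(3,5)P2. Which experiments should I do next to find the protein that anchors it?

The search for an anchor depends on PIKfyve having been strongly inhibited, and your images leave that open. Your regimen can nearly clear ML1Nx2-labelled vesicles from HeLa cells, whereas mild vacuolation occurs at 100 nM, a fortieth of your intended dose. You could have lost much of the drug and still seen vacuoles. A plausible route is precipitation, which YM201636 is prone to around transfection reagents. Replacing the medium once leaves residue, and an overnight wait is no guarantee against it.

Make this your next experiment:

1. Prepare co-transfected dishes for drug and vehicle, plus a mock-transfected dish and an untransfected dish for drug.
2. Bring complete medium to 37 °C, allowing 8 mL or more per 35 mm dish. Make up 4 µM inhibitor in a portion that has never touched Lipofectamine.
3. Draw off the culture medium. **Rinse every dish at least three times with about 2 mL of plain complete medium**, rocking and aspirating each time. Refill promptly so that nothing dries. This is the change that matters most.
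4. Add the treatments, start a four-hour timer, and return the cells to the incubator.
5. Shortly after addition, and again before acquisition, search for crystals or particles absent from the transfected vehicle dish.
6. Check that mock-transfected cells vacuolate as strongly as untransfected cells. Should either check fail, increase the rinses before considering a higher concentration. Three is a practical starting point drawn from a bench observation, with neither the mechanism nor the extent of loss established.
7. Count adaptor and probe puncta in the same cells.
8. In separate dishes, use roughly 30 to 100 nM apilimod for four hours. A second inhibitor is valuable because the specificity of ML1Nx2 is disputed.

If the adaptor now leaves the vesicles, revise the model to include a requirement for PIKfyve activity. If it stays with both inhibitors while the delivery checks pass and probe puncta largely vanish, proceed to co-immunoprecipitation or proximity labelling to look for its partner.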